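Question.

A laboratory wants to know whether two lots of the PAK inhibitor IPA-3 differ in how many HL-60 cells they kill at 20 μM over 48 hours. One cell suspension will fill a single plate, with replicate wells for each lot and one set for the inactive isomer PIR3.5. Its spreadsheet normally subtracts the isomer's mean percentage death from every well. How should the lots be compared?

Model answer. Unequal density can change IPA-3 exposure per cell, but filling wells alike from one suspension removes that concern.

The design does rely on a control that may be active, and deducting such a control makes treatments look weaker. In mouse pain studies, for instance, the saline needle itself activates neurons and narrows the contrast with the painful injection. PIR3.5 kills most HL-60 cells under these conditions, far more than IPA-3, so it cannot measure off-target death in this line.

However, the question concerns only the difference between lots. Both have the same number subtracted, and (A − C) − (B − C) equals A − B however large C is. Use the usual spreadsheet, even if its entries are negative, and report the difference between the lot means with a confidence interval.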